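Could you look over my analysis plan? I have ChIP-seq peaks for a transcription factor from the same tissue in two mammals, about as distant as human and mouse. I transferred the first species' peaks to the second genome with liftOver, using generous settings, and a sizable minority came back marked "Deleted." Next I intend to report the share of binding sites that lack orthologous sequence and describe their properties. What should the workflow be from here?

Before describing those peaks, try to place them another way. "Deleted" says only that your chains do not cover the region. A separately constructed alignment often covers many such regions, whereas loosening the threshold recovers none of them.

1. Get a multispecies alignment that was not derived from your chains, such as Ensembl EPO, and bring your coordinates onto its assemblies.
2. Put every peak through both sources. Use minMatch 0.1 for liftOver, and require at least one base opposite a target-species base in the multispecies alignment.
3. Tabulate peaks placed by both, by chains only, by the multispecies alignment only, and by neither. Do this even if the mapping rates match, since the sources can fail on different peaks.
4. Report and characterize the "neither" group as not alignable by either method.
5. Guard against spurious matches by comparing shared placements, examining gene order around some rescued peaks, and rerunning with more aligned bases required.

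If no independent alignment exists for your species, write "not mapped by liftOver" and explain that the percentage probably overstates non-alignable sequence.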